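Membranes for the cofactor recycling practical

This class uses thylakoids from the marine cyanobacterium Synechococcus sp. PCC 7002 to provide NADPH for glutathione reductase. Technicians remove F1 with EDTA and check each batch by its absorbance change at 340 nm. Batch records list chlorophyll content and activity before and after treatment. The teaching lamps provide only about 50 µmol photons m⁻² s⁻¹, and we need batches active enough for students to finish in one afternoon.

1. Have purified phycobilisomes ready in 0.8 M potassium phosphate, pH 7.0, which keeps them intact. EDTA dislodges the native antennae as well as F1, so treatment alone forfeits much of the possible gain under these lamps.

2. Expose membranes to 10 mM EDTA for an hour at 4 °C and sonicate on ice to remove F1 thoroughly.

3. Wash twice in buffer containing 10 mM MgCl₂ to clear the chelator.

4. Replace the antennae, because most of the improvement depends on this. For each 5 µg chlorophyll in 1 mL, add phycobilisomes equivalent to about 18 µg phycocyanin and 9 µg allophycocyanin. Leave for 20 minutes at room temperature away from light, then spin down. Treat an unstripped reference identically.

5. Try larger additions until activity levels off. Chlorophyll readings cannot reveal an antenna shortage.

6. Pass batches that come near the reference supplied with 2 mM ADP and 5 µM FCCP, which marks full uncoupling. About twice the coupled rate is plausible, but that expectation comes from Synechocystis, so trust your own reference.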